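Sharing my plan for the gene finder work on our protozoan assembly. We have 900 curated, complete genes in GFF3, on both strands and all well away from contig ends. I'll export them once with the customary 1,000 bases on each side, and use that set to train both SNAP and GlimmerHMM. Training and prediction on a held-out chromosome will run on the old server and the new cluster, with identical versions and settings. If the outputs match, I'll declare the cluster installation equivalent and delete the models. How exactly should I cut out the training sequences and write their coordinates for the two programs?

A fixed flank around each gene normally works, so what could spoil it here? Protozoan genomes are often compact, and 1,000 bases may include neighbouring coding sequence that gets treated as noncoding. That could weaken the models, but both machines would inherit the same weakness, and the models will be deleted. It gives me no reason to trim flanks for an installation comparison. Truncated windows are excluded by the distance from contig ends, and a shortage of introns severe enough to stop training should be obvious on both machines.

That leaves bookkeeping. I would make one FASTA record per gene, using one transcript and its CDS features, with the stop codon included. If S and E are the lowest and highest coding coordinates, I would extract S minus 1,000 through E plus 1,000, inclusive, keeping the introns. For a plus-strand gene, position p becomes p minus S plus 1,001. For a minus-strand gene, I would reverse-complement the whole record, so p becomes E minus p plus 1,001, then list exons in ascending order with the smaller coordinate first. Every gene now starts at 1,001 in one-based, inclusive coordinates.

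For SNAP, the ZFF file needs a header matching each FASTA header, in the same order, followed by one line per exon giving label, start, end and gene name. The labels are Einit, Exon and Eterm, or Esngl for a single-exon gene. These files feed forge and then hmm-assembler.pl. For GlimmerHMM, the same FASTA goes with an exon file giving record name, start and end on each line, with a blank line between genes.

I am confident this suits the purpose. Go ahead with the customary 1,000 bases, run fathom's validation once to catch conversion slips, and give both machines the same exported files.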